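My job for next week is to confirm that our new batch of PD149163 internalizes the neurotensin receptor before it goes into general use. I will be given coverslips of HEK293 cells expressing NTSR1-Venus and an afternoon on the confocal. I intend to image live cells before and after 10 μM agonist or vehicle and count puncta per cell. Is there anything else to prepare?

The preparation that calls for extra thought is the acute midbrain slice, where NTSR1-Venus forms puncta before dosing and they can pass for a drug effect. There I would try recovery in the antagonist SR48692 and measure each slice's change from baseline. But I am getting HEK293 cells on coverslips, and agonist clearly internalizes NTSR1 in those without any pretreatment. I'll keep them in their normal medium, take the images as planned, and pass the batch if puncta increase clearly more with agonist than with vehicle.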